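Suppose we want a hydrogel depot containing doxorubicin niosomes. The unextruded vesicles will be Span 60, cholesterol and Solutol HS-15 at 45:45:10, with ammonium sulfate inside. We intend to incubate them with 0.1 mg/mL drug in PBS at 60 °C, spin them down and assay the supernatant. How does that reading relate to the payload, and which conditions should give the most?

Start with a mass balance. Total drug T comprises free drug F, core drug C, membrane-bound drug B and precipitate P. Only F stays in the supernatant, so measured entrapment is:

E = 1 − F/T = (C + B + P)/T.

Neutral doxorubicin crosses the membrane and is trapped by protonation, so C depends on the gradient surviving. Now assume that heat makes these membranes leak. This step is likely but unproven. Heating would then drain the gradient, reducing C and hence E.

The loss itself is established. Using 60 °C roughly halves E in pH 9 Tris and lowers it slightly in PBS. Expect about a fifth entrapped in hot PBS, against over half in unheated Tris.

At room temperature, Tris roughly doubles E over PBS, but the equation cannot say which term grew. About a third of the drug appears entrapped in Tris without any gradient, so B or P could explain much of the gain.

Therefore, load the depot's vesicles for 60 minutes at room temperature in 0.1 M Tris, pH 9.0. Include no-gradient and vesicle-free controls, and report E as measured entrapment.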